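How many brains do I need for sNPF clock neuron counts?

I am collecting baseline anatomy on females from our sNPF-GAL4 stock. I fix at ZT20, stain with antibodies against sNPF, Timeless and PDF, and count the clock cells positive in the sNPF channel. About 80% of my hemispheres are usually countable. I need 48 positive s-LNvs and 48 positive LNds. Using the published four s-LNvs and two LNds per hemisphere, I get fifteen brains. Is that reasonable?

Yes, fifteen is a reasonable estimate.

Published peptide counts become misleading when you use them to predict what a GAL4 line will label, because a driver may reproduce only part of a gene's regulation. With sNPF-GAL4, even antibody-stained 40xUAS-mCD8::GFP should be expected in about zero of these cells in females and under 0.5 per class per hemisphere in males, although the evidence is limited to one line and is thin.

You are scoring an antibody against sNPF itself. The GAL4 in your stock plays no part in generating that signal, and the published distribution describes the very thing you are measuring. Go ahead as planned.

1. Calculate brains as k/(2rf), where k is the number of cells wanted, r is positives per hemisphere and f is the countable fraction. For s-LNvs, 48/(2 × 4 × 0.8) is 7.5, which rounds up to eight. For LNds, 48/(2 × 2 × 0.8) is fifteen.
2. Use the larger number, since every brain supplies both classes. Fifteen meets your target on average, so add a few spares for mounting losses.
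3. Keep collecting at ZT20, when Timeless staining is strong. Identify your s-LNvs as the small PDF-positive ventrolateral cells, and your LNds as the Timeless-positive, PDF-negative dorsolateral cluster.
4. Score sNPF within those cells using consistent imaging settings and a fixed criterion for positivity. Include your usual controls for background and bleed-through, and step through the optical sections so that overlapping cells are counted separately.
5. Report the numbers of animals, hemispheres, identified cells and positive cells. If you later compare groups, remember that cells from one fly are not independent replicates.

You have no reason to change stocks or multiply your dissections for this experiment.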